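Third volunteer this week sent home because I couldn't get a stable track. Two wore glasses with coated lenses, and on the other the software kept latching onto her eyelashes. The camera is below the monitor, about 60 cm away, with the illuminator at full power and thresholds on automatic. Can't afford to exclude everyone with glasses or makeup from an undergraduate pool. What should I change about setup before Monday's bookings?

Change the camera angle first, because glasses usually fail when the illuminator's reflection lands on the pupil. Watch the live eye image while moving the camera or illuminator until the glare clears, keeping the frame out of the way. Raising the arms of the glasses slightly to tilt the lenses often does it. Clean the lenses and try about 75% power, since full power can worsen glare.

The eyelash problem is usually mascara, which looks as dark as the pupil in infrared. Tighten the search region, lower the pupil threshold manually until the lashes drop out, and use ellipse fitting if available. Set the chinrest so the eyes are level with the top quarter of the screen, and raise the monitor a little if the lids droop.

Email Monday's volunteers asking them to skip eye makeup and wear soft contacts if they have them. Keep makeup remover and disposable pads in the room. Before then, practise on a colleague with coated glasses, checking all four screen corners before calibrating.

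If someone still won't track, try the other eye, then move the camera closer within its specified range. People who can see the stimuli clearly without glasses can go without. Record any distance change if you measure pupil size, because it alters the scale.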